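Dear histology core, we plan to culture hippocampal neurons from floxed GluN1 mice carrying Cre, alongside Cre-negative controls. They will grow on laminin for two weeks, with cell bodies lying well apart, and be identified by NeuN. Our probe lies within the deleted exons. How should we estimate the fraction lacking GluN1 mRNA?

This resembles jobs where a pooled signal stays strong although much of its source is gone. Cells stripped of most of the receptor US28 still signal substantially, probably because a little nearly saturates the pathway. Likewise, CA1 can stain almost normally with perhaps half its neurons lacking NMDA currents, probably because expressing cells cover their negative neighbours.

That concealment needs cells to be read together. Yours lie apart, so each supplies its own yes or no, and no neighbour can lend it colour.

Ordinary chromogenic in situ hybridization will do. Send both genotypes for processing together, with a sense-probe coverslip for background. We will count unstained NeuN-positive cells and divide by all the neurons examined.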